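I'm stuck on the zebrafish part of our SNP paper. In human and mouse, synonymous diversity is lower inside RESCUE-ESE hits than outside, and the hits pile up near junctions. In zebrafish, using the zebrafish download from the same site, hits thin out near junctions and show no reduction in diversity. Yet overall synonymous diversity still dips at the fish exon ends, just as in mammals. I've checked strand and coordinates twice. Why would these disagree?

My best bet is the zebrafish list itself. Many verified enhancers are A-rich, but most of its hexamers are C-rich and A-poor, and they favour amino acids avoided near junctions in fish and mammals alike. Hits can therefore thin out even where the diversity dip suggests constraint. These motifs may be prediction artefacts or specialised enhancers.

Check that the file contains exonic enhancers and was parsed properly. Then scan the fish exons with the human list, and the human exons with the fish list. If the odd pattern follows the fish list, compare its base composition with coding sequence. Also regress each amino acid's frequency on junction distance, and rank-correlate the slopes with how overrepresented its codons are in each list. A suitable list gives a negative correlation.

If the human list and the hexamers shared with zebrafish pass, use each across all three species, since neither is validated in fish. Report the zebrafish-only motifs separately.

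If both lists fail only in fish, suspect composition or uneven SNP calling. Compare fourfold degenerate sites matched for base, CpG status and junction distance, count only callable sites, and use composition-matched control hexamers. Also exclude the three bases at each exon end, where splice site constraint alone can produce a dip.

If the disagreement survives, the lists may simply capture fish enhancers poorly, as they are computational predictions. Derive candidates from half your fish genes, using enrichment in exons over introns and near weak splice sites, check them as above, then test diversity in the other half. Until then, report the dip without attributing it to enhancers.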